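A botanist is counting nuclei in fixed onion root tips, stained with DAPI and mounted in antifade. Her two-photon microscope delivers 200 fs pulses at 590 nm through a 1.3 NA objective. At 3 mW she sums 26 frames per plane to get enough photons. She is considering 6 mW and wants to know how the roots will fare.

**How much faster will they fade?** Expect 2–4 times. Cubic scaling predicts eight, but fixed DAPI's bleaching exponent, b, appears to exceed 1 without exceeding 2.

**What does each finished image cost?** Its bleaching stays roughly unchanged. With an unsaturated signal exponent s near 1.7, she needs 26/2^1.7, or eight frames. The dose changes by 2^(b−s), about 0.6–1.2 times.

**Can she rely on that?** Support is limited, so she should measure signal and fading rate in fresh roots at three powers. Their log–log slopes against power give s and b.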